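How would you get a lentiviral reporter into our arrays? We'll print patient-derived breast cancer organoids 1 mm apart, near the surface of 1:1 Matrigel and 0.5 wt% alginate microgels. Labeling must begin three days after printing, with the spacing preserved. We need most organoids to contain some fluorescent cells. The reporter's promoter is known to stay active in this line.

Silencing would be most people's concern, but your promoter is already proven in these cells. The choice really turns on whether a particle can cross a composite. People tend to judge that from whichever component fills the gaps, although combining materials can produce transport that neither shows alone.

Here that component is Matrigel, which nearly abolishes transduction once set. Judging by it, or by conventional alginate's mesh, you would underestimate delivery and resort to injecting organoids one by one.

You can simply add vector to the overlying medium on day three. In this formulation the barrier is largely gone, and nearly 90% of organoids can become positive, probably because vector reaches them more readily. Keep the ratio and concentration as they are, and print at a consistent depth. Fix dose and exposure in a few spare wells, with pure Matrigel, suspension-transduced and vector-free controls. After a few days, score positive organoids and the share of labeled cells within them.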